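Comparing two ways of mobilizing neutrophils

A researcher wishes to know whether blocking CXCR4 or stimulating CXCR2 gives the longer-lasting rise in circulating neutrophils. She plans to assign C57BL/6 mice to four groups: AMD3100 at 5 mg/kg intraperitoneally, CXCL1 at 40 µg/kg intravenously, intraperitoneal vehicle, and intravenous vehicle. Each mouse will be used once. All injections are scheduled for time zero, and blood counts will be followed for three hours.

A mobilization curve reflects the drugs that meet within one animal, so a dosing schedule must be judged mouse by mouse. This matters for AMD3100 and CXCL1 because mice injected with both at once die rapidly, even when they are wild type. The reason is unclear, and the finding is not uniform across laboratories. An investigator who needs both in one mouse should give intraperitoneal AMD3100 20 minutes ahead of intravenous CXCL1, and confirm in a few closely observed animals that this is tolerated.

In the present design, no mouse receives both agents. Time zero is simply the point from which each animal's samples are timed. Delaying the CXCL1 group would protect no animal and would complicate the timetable, so the ordinary procedure applies.

1. Randomize the mice to the four groups, and weigh them to calculate their doses. Label the syringes by animal so that each receives only its assigned treatment.

2. Take a small baseline blood sample, keeping the total for all bleeds within the approved volume.

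3. Give each mouse its one injection and record the time. Rotate among the groups as you work, since neutrophil counts change with the time of day.

4. Monitor the animals as the approved protocol requires, and sample each at 1, 2 and 3 hours after its own injection. Use the same sampling site throughout.

5. Determine absolute neutrophil counts, since percentages also shift when other white cells enter the blood.

6. Compare each drug with the vehicle given by the same route, to allow for the effects of handling and injection. Then compare how well the two responses are sustained.

The researcher should keep her design and inject all four groups at time zero.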